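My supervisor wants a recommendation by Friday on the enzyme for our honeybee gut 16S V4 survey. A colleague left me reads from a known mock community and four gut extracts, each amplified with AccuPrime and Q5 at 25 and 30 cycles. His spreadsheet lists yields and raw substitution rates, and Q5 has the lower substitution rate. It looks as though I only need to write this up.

The spreadsheet ranks the enzymes on the artefact I can most easily repair, since denoising should remove roughly nine in ten base errors. It leaves out chimeras, made when unfinished copies prime on related templates. Better fidelity is no assurance against those, and the more accurate enzyme could be making several times as many.

I can measure them from the mock reads already here. I will enumerate every two-parent chimera of the references and mark reads that fit one at least three bases better than they fit any single reference. Marked reads divided by all reads, times 100, gives the chimera percentage. Then I will recalculate base errors on the unmarked reads, with and without denoising.

Our pipeline's count of removed chimeras is no substitute, because callers overlook many. I will check how many marked reads it recognises.

Friday's recommendation will rest on chimera percentage, denoised errors and yield, at 25 cycles if that supplies enough product. I will add that the gap between enzymes may differ in real guts.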